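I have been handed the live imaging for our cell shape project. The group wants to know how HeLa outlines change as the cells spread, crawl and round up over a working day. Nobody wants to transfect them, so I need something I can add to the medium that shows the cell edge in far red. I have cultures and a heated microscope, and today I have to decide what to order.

My habit would be SiR-actin with verapamil, but that could alter the shapes I am measuring. SiR-actin stabilises filaments, and even 100 nM can produce blebs and aggregates in HeLa cells over six hours. Verapamil can bring on blebbing within an hour. I will order SiR-XActin instead, since it binds far more weakly and labels evenly. I will add 0.5–1 µM about two hours ahead at 37°C, skip verapamil and leave the probe in, because it washes out quickly. First I will check shapes against solvent-only cells in transmitted light.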